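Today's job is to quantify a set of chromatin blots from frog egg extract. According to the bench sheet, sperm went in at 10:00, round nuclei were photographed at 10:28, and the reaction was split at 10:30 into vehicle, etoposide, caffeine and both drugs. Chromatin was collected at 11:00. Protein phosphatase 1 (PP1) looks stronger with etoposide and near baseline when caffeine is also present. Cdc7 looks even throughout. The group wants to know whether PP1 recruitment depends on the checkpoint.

I should consider whether the drug could have disturbed nuclear assembly. That happens when etoposide meets sperm chromatin that is still decondensing. Topoisomerase II becomes trapped, the nuclei stay small, and less Cdc7 binds whether or not the checkpoint is active. Reports of this are mixed across labs, so it is worth checking against the records for each experiment.

Here the drug went in 30 minutes after the sperm, and the photographs show that nuclei had already formed. All four tubes came from that same assembled pool, and the even Cdc7 signal fits with this. The problem does not apply, and I have no reason to repeat the experiment on another schedule.

I will do the ordinary densitometry. Using unsaturated exposures, I will subtract background, divide PP1 by the chromatin loading control and express each lane relative to vehicle. Then I will compare the increase caused by etoposide with and without caffeine. If the numbers match what I see, I will report that etoposide recruits PP1 in a caffeine-sensitive manner, which supports checkpoint dependence.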